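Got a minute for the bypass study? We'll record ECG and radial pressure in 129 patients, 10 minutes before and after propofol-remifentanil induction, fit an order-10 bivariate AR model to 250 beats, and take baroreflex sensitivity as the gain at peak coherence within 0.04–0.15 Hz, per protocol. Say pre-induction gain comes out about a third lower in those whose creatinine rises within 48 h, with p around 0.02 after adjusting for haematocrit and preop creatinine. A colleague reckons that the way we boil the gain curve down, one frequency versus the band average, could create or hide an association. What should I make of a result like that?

Your colleague is right that the two summaries can give different values, so the question is whether they would rank your patients differently. An order-10 model fitted to 250 beats usually gives a fairly smooth gain curve across a band as narrow as 0.04–0.15 Hz. Gain at peak coherence and average gain should therefore track each other, while differences between patients can be severalfold. To manufacture a one-third deficit, the rule would have to sample systematically different parts of the curve in the two groups, and the curves would have to be steep. Weak coherence can make individual estimates erratic, but that mostly blurs an association. Since your rule was fixed by protocol, you also haven't picked it for its p-value.

There is a separate limit on the physiology. Ordinary transfer gain mixes the reflex effect of pressure on heart period with the mechanical effect in the opposite direction. That makes it an imperfect measure of the reflex, but doesn't invalidate it as a marker.

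I'd take the result as moderate evidence that lower pre-induction gain is associated with a postoperative creatinine rise, beyond haematocrit and baseline creatinine. Keep peak coherence as your primary analysis and report the band average as a sensitivity check. I'd expect the same direction and a similar relative difference, even if the p-value moves to the other side of 0.05. It wouldn't yet show that a weak baroreflex causes kidney injury or predicts it well in individual patients.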